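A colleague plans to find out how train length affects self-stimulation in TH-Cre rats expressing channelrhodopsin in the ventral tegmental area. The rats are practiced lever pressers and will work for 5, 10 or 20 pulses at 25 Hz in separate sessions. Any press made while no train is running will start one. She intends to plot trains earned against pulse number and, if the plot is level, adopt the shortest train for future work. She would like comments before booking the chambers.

Rewarding every available press and counting rewards is the natural first choice, but a level plot would not show that these trains are equally reinforcing. In experienced male mice working for uncued stimulation of the same neurons, 25 Hz trains of 4, 8 and 16 pulses sustain similar pressing when the lever re-arms at once. A ceiling on pressing speed is the likely explanation. Making the lever ineffective for 1 s after each train separates them, because pressing falls for the shorter trains while holding up for the longest.

That effect is not established in rats, and schedule results differ between labs. Waits of a few seconds can suppress pressing in mice, whereas gradually trained rats keep working on 20 s intervals for longer, higher-frequency trains. She should therefore treat the lockout as something to test, as follows.

First, she should confirm that pressing is stable with immediate re-arming. Next, each rat should work for 5 and for 20 pulses, both with no lockout and with a 1 s lockout timed from train offset, in counterbalanced order.

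She should log every press, including those that earn nothing, and calculate presses outside stimulation per minute outside stimulation. This replaces trains earned, a count that the schedule itself limits.

She can then compare the gap between 20 and 5 pulses across the two schedules. If it emerges or grows with the lockout, her original design conceals a difference. Should two weak trains later both fall to floor, the lockout cannot rank them.

The pilot should also include random ratios averaging 5–10 presses. In rats earning 1 s trains, these give strong pressing for 50 Hz and weak pressing for 20 Hz. That concerns frequency, so she needs to see whether they distinguish her durations too.

She should book the chambers for this pilot, starting at 1 s, and choose her standard train after running all three lengths on the schedule it supports.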